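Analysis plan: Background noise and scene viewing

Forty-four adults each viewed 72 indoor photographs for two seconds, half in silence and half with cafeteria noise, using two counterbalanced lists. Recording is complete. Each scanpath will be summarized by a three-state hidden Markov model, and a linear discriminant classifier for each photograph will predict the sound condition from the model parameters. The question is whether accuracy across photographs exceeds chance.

The entire analysis will be run under seeds 1 to 20, refitting all models with consistently ordered states. Random starting values can determine significance even after averaging over photographs, and permuting labels on a single set of fits cannot expose that dependence.

Classifiers will use the first principal component. Scaling, pooled over conditions, will be estimated within training folds, as will the component and discriminant.

Cross-validation will be repeated for 2,000 reassignments of participants to counterbalancing lists, shared across seeds. A null mean substantially above 50% will trigger a search for leakage.

We will publish mean and median accuracy, empirical chance and the p-value for all 20 seeds, favouring none. Mixed significance will be reported as fragile, and agreement as computational stability only.

A supplementary test, not yet validated, will average over photographs and seeds, with p = (1 + b)/2,001, where b null averages reach the observed average. Fixation counts and durations will also be compared, because failed classification would not establish that noise leaves gaze unchanged.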